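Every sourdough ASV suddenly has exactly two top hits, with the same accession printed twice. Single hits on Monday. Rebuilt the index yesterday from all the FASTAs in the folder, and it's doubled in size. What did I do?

You most likely indexed every reference twice. The usual way is that the folder holds both the individual FASTAs and a combined file from the previous build, so a wildcard picks up both. A backup, or a compressed copy alongside the original, would do the same. Each ASV then matches two copies of one record equally well.

1. List the files your build command matched and count their records with `grep -c '^>' *.fasta`, adjusting the extension and using zgrep for compressed files. Look for one file whose count equals the sum of the others, or pairs with equal counts.

2. Search those files for one of the doubled accessions with `grep -HF 'ACCESSION' *.fasta`. This shows where the copies live. If it appears twice within the combined file, that file was probably appended to with `>>`, or made from inputs that included an older merge.

3. Move the redundant file out of the source folder, or regenerate the combined file from an explicit list of originals. If the sources are too tangled, `seqkit rmdup` removes repeated IDs by default. Avoid deduplicating by sequence, because different sourdough species can share identical marker sequences and you would lose real ties.

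4. Build into an empty directory under a new name, and point the pipeline at it. If the FASTAs contained no duplicates, check whether the build command listed an input twice or added to the existing index.

5. Check that the index is back to about its old size, then rerun a few ASVs. They should give Monday's single hits.

Your ASV sequences and their read counts are unaffected, but rerun any assignments made since the rebuild. Duplicates can use up a limit on reported hits, fail a unique-hit filter, or double counts when hits are joined to the abundance table.

To stop it recurring, keep merged files and indexes outside the source folder, and have the build script stop if any ID appears twice.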